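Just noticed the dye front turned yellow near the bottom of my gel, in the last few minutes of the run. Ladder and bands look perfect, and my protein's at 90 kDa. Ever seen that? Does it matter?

It doesn't matter here, so carry on with your stain or transfer. It's a familiar effect: bromophenol blue is a pH indicator that turns from blue to yellow between about pH 4.6 and 3, so the front has met an acidic zone near the bottom. Your 90 kDa protein is well above that, and the ladder confirms a good separation.

If it recurs or starts higher up:

- Use fresh running buffer, since reused buffer is the likeliest cause. Check the dilution and that it matches your gel chemistry, and don't adjust its pH.
- Fill the outer chamber to the mark, which adds buffering capacity and cooling.
- If fresh buffer doesn't help, check the age of the gels.

You can also stop a little earlier next time.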